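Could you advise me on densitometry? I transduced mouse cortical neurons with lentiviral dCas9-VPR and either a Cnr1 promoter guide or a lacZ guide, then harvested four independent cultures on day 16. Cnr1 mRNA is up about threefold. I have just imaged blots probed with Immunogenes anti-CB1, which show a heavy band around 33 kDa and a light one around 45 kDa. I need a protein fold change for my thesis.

A quick measurement of the heavy band would probably have you writing that activation failed. Expect that band to hold steady while the light 45 kDa band climbs about two- to fivefold. Adding them together buries much of the increase. Even if both vanish in a knockout, they need not both follow rising transcription.

1. Commit to 45 kDa as your main endpoint before measuring.
2. Blot a dilution series and select a linear exposure for each band, since saturation could also make the heavy one look constant.
3. Correct each band for loading, then divide by its own average in the lacZ samples.
4. Present both fold changes by apparent mass. Their identities are unsettled, so avoid calling the lower band immature or nonspecific.
5. Ask whether protein and mRNA move in the same direction, without requiring a threefold match.

Support for this pattern is limited, and findings differ between laboratories. Before writing the chapter, see whether it repeats in all four cultures, and confirm the increase with another antibody, such as Cayman's anti-CB1.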